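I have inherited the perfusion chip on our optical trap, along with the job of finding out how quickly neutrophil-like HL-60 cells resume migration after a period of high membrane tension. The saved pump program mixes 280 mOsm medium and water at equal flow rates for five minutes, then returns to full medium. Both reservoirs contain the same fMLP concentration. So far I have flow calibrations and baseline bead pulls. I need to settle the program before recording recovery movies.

I should find a mixing ratio that demonstrably raises tether force before timing any recovery. Equal flows deliver 140 mOsm, which stimulated HL-60 cells can accommodate without losing polarity or detectably changing tension. I might have nothing to time.

The water-to-medium flow ratio for a target osmolarity C is 280/C − 1. I will try 1:1, 2:1 and 3:1 at fixed total flow, giving 140, about 93 and 70 mOsm. I expect fronts to collapse at the last setting, but the threshold is unknown and other groups' experience varies, so I must check on this chip.

For each cell, I will pull a bead tether before switching and five minutes later, pausing flow to avoid drag. Only single tethers held for 15 seconds or less count. Force F gives apparent tension through F²/(8π²B), with B about 2.7 × 10⁻¹⁹ J.

The lowest ratio giving a repeatable paired increase goes into the program. Since strong dilution has other effects, I will confirm the recovery behavior off-chip using 40% radial stretch and a pre-stretched control.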